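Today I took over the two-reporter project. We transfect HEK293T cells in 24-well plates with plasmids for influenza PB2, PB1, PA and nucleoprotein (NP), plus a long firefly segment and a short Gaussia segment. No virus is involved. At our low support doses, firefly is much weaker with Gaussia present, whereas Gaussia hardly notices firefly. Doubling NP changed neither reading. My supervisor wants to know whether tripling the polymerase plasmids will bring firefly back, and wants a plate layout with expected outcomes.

The NP result only tells me that there is enough NP for our present polymerase dose. With more polymerase it may become inadequate, and the long template could suffer most. Tripling polymerase alone could therefore lower both signals. My leading candidate is to triple all four support plasmids.

1. I will set up baseline, triple NP, triple polymerase and triple both. Empty vector will bring every mix to the same total DNA.
2. Each condition gets firefly alone, Gaussia alone and both reporters, making twelve combinations. I will run triplicates, with baseline and background wells on each plate.
3. I will divide every raw signal by its matching baseline signal. This measures the change in output, which is what my supervisor is asking about.
4. Within each condition, I will calculate R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. Values below one mean that competition favours Gaussia.
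5. Wherever R rises, I will examine all four readings. A fall in firefly alone can lift R without adding any light to the mixed wells. I will claim rescue only if raw firefly increases in those wells.
6. I will repeat the pilot on separate days before promising numbers. A fold change in R cannot be converted into a fold change in brightness.

Dim polymerase-only wells will not automatically be repeated as failures. I will judge transfection by the baseline wells, replicate agreement and a separately measurable control on a cellular promoter. Gaussia cannot do that job because it responds to the treatment. If firefly nears background, I will mark R as unreliable.

My provisional forecast is no change with NP, lower output with polymerase, and higher firefly with both. It rests on limited evidence, and host factors could also be involved, so our pilot has the final say.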